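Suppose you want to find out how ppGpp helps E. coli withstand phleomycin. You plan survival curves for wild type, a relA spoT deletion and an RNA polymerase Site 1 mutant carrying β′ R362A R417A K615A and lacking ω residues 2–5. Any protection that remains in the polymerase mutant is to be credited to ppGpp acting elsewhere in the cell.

Question 1. What will this design lead you to conclude, and is it justified?

The polymerase mutant will survive considerably better than the deletion, suggesting a large role for other targets. That inference fails, since a different mutant of the same site almost matches the deletion. If the planned allele still holds ppGpp through the guanine contacts it spares, the protection credited elsewhere would include the work of Site 1 itself.

Question 2. What must you know before interpreting a modest defect?

You must know whether the mutation has abolished binding. Mix 0.1 µM radiolabeled ppGpp with 0.1–12.5 µM mutant or wild-type elongation complex and spot onto nitrocellulose. This titration stops short of saturation, and more concentrated complexes precipitate, so faint binding can be missed. You can also compare the enzymes for pausing induced by ppGpp.

Question 3. Which strains should go on the plates?

Replace the polymerase mutant with KIDQ, which is β′ K615A I619A D622A Q623A with ω untouched. Its sensitivity arises mainly because the elongating enzyme no longer appreciably binds or responds to ppGpp. It should come close to the deletion and add no sensitivity when combined with it. Plate wild type, KIDQ, the deletion and that combination at doses giving countable colonies.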